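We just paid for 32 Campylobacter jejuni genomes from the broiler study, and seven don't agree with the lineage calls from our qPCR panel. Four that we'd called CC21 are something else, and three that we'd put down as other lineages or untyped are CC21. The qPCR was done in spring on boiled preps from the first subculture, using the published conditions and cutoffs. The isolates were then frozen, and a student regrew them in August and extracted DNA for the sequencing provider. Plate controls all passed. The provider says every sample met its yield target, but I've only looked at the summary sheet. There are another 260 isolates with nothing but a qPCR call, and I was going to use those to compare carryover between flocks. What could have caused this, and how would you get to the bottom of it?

My best bet is that the qPCR and sequencing sometimes tested different organisms, through either a sample mix-up or mixed cultures. Nearly balanced errors in both directions suggest swaps during freezing, regrowth or submission. However, broilers often carry several lineages, and a different one can dominate after freezing. The third possibility is that the panel doesn't track CC21 reliably in your population. True members may lack a marker, and published cutoffs can admit cross-reactions.

Start with the data you already own. Get the reads and full QC report, and look for mixed MLST alleles or assemblies well above 1.6 to 1.8 Mb. Then check the primer and probe sites in all 32 genomes, confirming absences in the reads. If those predict the spring calls despite the MLST disagreement, the panel is at fault. Otherwise, compare freezer and plate maps for swaps, and inspect the spring curves for calls that came up later than confirmed positives.

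Next, rerun the seven and a few concordant controls using the spring boilates, if kept, the August DNA and five colonies from each stock. Differing colonies indicate a mixture, which needs repurifying. Uniform colonies that disagree with one preparation help locate a swap, while a boilate that changes its call suggests an unreliable original run.

Hold the carryover analysis, since 22% disagreement could distort it. An error confined to August may leave the 260 calls usable, which retesting about 30 random stocks would check. Otherwise, retype from single colonies. If the panel is at fault, first reset its cutoffs using sequenced isolates at similar DNA concentrations. Then exclude CC21 only on a clear positive for another lineage, and type unassigned isolates by MLST. CC21 is common enough that apparent carryover needs cgMLST or SNP confirmation anyway.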